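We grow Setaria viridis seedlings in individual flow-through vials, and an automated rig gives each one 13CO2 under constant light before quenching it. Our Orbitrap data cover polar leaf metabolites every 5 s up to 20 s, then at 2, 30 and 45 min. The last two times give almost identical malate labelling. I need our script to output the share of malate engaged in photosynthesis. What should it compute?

Have it regress the unlabelled percentage of malate on that of aspartate, across individual seedlings from 0–20 s. Output 100 minus the intercept, with a confidence interval. Aspartate is nearly all photosynthetic and shares malate's precursor, so its complete labelling marks that of active malate, provided their rates are similar.

Output the late labelled percentage separately as an upper bound, since even stable values can include slowly labelled malate unrelated to photosynthesis. Evidence across labs is mixed and the difference may be slight, so compare the two columns for your seedlings.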